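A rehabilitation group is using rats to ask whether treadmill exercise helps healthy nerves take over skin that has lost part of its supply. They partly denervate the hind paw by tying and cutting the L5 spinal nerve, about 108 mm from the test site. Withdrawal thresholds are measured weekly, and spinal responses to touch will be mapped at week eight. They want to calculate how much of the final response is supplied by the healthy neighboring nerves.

The eight-week interval is long enough for L5 to grow back. Its sensory neurons can send axons out just proximal to the suture, around it and into the sciatic nerve, where they can be stimulated by two weeks. Late input is thus spared input plus an unknown regenerated input, and the method follows from needing to separate them.

1. Growth takes time, so estimate the earliest arrival as distance divided by an upper rate of 4 mm/day. Here, 108/4 gives 27 days, although tracers can reveal connection by three weeks. First-week tests should be unaffected, whereas week eight is exposed.

2. A bypass leaves the knot intact, so inspect its ventral side under a dissecting microscope. Expect tissue that starts translucent and later whitens.

3. Axons reaching the paw can collect dye. Inject DiI there just after transection, and seek labeled L5 ganglion cells at week eight in both exercised and sedentary rats.

4. Removing the regenerated route leaves only spared input, which makes this the decisive step. Map spinal responses, free the stump, cut it and all regrowth at the original injury, and map again immediately.

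5. Any surviving bridge could conduct, so confirm that sciatic stimulation and skin probing no longer activate L5. Use centrally cut dorsal root filaments, 30–50 µm thick, from most of the root. This destroys the root, so do it last, and use separate rats to demonstrate conduction without re-cutting. Avoid classifying regenerating fibers by velocity, since their myelin is changing.

6. Re-cutting also removes most spontaneous L5 firing, which may alter spinal excitability. Report both maps, and do not treat their difference as a pure measure of regenerated input.

7. Withdrawal thresholds carry no information about route. Test one consistent L4 site and, because dermatomes overlap, acknowledge both possible sources from about week three. Whether regenerated fibers actually drive withdrawal is not established.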